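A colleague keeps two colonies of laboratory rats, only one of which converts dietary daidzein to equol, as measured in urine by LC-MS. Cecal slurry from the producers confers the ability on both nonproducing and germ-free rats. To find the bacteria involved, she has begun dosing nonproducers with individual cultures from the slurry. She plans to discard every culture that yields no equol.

She should keep those cultures. Slurry carries every member of a metabolic chain, whereas one isolate may need partners missing from both nonproducing and germ-free rats. She should instead abolish production in producer-colony rats with an antibiotic that spares part of their community, confirm that it stays off after withdrawal, and add isolates back singly. Untreated and antibiotic-only producers provide the controls, and restoration is (isolate − antibiotic-only) / (untreated − antibiotic-only). Because the approach rests on limited mouse evidence, she should first check that her pooled cultures restore equol.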